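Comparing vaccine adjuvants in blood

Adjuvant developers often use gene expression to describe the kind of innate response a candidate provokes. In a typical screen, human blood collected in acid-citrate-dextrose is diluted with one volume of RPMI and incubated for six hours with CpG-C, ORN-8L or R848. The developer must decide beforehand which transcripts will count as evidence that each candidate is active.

The usual choice is interferon-stimulated genes, inferred from receptor biology, but this can make active oligonucleotides look inert. Chemistry and sample matrix also shape the response. Under these conditions, expect the oligonucleotides CpG-C and ORN-8L to induce mainly IL-1/NF-κB genes, with little or no interferon signature, while the small molecule R848 induces both programs. Score inflammatory genes (IL1B, IL6, TNF) and interferon genes (IFIT1, MX1, ISG15) separately against each donor's unstimulated sample. Evidence is limited and reports conflict, so check by titrating candidates in blood and mononuclear cells from the same donors.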